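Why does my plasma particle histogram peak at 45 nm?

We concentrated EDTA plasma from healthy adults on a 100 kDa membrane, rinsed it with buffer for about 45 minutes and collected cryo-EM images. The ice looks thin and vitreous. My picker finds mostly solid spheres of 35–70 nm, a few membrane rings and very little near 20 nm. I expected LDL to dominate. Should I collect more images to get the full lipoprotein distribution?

More images will reproduce the same bias. Your membrane retained immunoglobulins, fibrinogen and part of the albumin despite the rinsing. All of that is superimposed on your particles, producing a granular background that hides LDL much more effectively than VLDL. LDL can be the more numerous class and still barely appear in the histogram.

Your grids sound good for this preparation. Report the solid spheres as VLDL-sized particles and the occasional bilayer rings as vesicles. Call 18–25 nm candidates putative LDL, and do not convert counts to plasma concentrations. Check the picker against your own annotations, since its performance on clean samples may not carry over.

Then choose a preparation for each target. Size exclusion on a 35 nm column gives clearer VLDL and vesicles, but depletes LDL and HDL along with the background. For LDL diameters, try density ultracentrifugation or use NMR.

Support for this masking is qualitative, and the missed fraction is unknown. To test it, image purified LDL in buffer and the same amount added to your rinsed plasma.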